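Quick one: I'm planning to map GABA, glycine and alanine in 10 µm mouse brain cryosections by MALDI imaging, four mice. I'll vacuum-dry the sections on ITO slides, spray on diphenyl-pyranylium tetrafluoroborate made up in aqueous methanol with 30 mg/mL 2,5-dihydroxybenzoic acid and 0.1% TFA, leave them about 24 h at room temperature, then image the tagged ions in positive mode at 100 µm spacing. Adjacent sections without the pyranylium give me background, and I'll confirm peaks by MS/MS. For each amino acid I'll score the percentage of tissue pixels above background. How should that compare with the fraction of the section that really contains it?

Consider a GABA molecule as the spray lands. It dissolves in a droplet containing about 0.2 M dihydroxybenzoic acid and 13 mM TFA, at roughly pH 2, enough to overwhelm the buffering of a thin section. To attack the pyranylium ring, its amine must be unprotonated. With amine pKa values near 10, only around one molecule in a hundred million of GABA, glycine or alanine is in that state. This is why the reaction is normally run without added acid, often with a base.

Within seconds to minutes the droplet dries, leaving the molecule as an ammonium salt among matrix crystals. The 24 h wait is unlikely to compensate, because the acid remains and the reactants can barely move. Most molecules therefore reach the laser untagged. Reagent-free sections cannot reveal this loss, and MS/MS only identifies whatever little product formed.

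The percentage of positive pixels should fall far below the true fraction, which is essentially 100% for all three at 100 µm. Expect little signal, or patches in the richest regions. Instead, spray the pyranylium first in aqueous methanol with a little triethylamine, incubate in a humid atmosphere, and apply the acidic matrix afterwards. Isotope-labelled standards spotted on tissue would confirm tagging.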